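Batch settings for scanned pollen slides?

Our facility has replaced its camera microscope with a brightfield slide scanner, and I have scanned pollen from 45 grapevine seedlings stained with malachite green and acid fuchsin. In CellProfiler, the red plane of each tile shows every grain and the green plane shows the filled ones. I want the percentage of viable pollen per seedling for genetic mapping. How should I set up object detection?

Most people would find a size filter that keeps the shriveled grains, then copy it into the second detection module. That can distort your trait. In some genotypes, viable grains carry little fuchsin-stained blobs, probably expelled cytoplasm, which register only in green. They enlarge the numerator while the denominator stays put. One counted blob per five viable grains makes 60% read as 72%, however many tiles you scan, so you could end up mapping a tendency to form blobs.

Give each module its own minimum:

1. Label aborted grains, viable grains and blobs by hand across seedlings, and measure their areas at the scanner's resolution.
2. In red, put the minimum below the smallest aborted grains.
3. In green, put it just below the smallest viable grains of your smallest-grained seedling. Aborted grains still count in red.
4. Sum the tiles and calculate 100 × green / red.

Check on overlays that each green object is a whole grain also detected in red, and compare with hand counts seedling by seedling. The filter's benefit has not been measured separately, so run both green settings and look at what disappears.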